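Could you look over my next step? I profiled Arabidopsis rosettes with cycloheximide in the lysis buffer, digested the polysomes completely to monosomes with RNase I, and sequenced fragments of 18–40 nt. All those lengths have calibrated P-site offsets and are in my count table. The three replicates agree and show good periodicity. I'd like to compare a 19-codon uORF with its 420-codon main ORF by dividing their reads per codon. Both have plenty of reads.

Your calculation is appropriate, so go ahead. This comparison can run low when a library is restricted to about 27–36 nt, because that removes the 21–25 nt footprints of ribosomes with vacant A-sites, which may be disproportionately common on short uORFs. Evidence for that effect varies between labs. You collected and counted 18–40 nt, however, so both classes already contribute, as you can see from your read-length histogram. You need no correction or new libraries.

1. Sum the P-site counts within each ORF, using the same boundary convention for both and excluding any positions where they overlap.
2. Divide each sum by the number of codons counted. With no overlap, the ratio is (uORF reads ÷ 19) ÷ (main-ORF reads ÷ 420).
3. Work this out for each replicate, and present all three values with their mean and spread.
4. Give the fragment range and digestion conditions in your methods.

Describe the result as relative ribosome occupancy, since density reflects both how often ribosomes enter an ORF and how long they stay.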